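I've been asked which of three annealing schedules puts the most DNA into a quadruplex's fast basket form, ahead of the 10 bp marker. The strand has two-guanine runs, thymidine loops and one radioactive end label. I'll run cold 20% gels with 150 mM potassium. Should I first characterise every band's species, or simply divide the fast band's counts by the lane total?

I'd be sorting forms by mobility, and forms that travel together get merged under one name. In microcystin analysis, isomers with matching mass and retention inflate the one being measured. The equivalent here lies just behind unfolded DNA, where monomeric chairs with anticlockwise loops mingle with multimers and exaggerate any dimer estimate.

That may well happen in my lanes. But it only matters if I need to divide up the slow material, and I've been asked about the basket, which runs far ahead. A slow strand adds the same counts to the denominator whether it is alone or paired. I'll take fast counts over total counts and rank the schedules.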